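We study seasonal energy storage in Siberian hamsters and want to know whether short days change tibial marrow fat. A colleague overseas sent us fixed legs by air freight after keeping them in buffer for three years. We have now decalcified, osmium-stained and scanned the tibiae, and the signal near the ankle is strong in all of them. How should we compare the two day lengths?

Osmium reveals only the fat that remains inside a bone. After long storage and flying, the proximal wall may rupture and leak marrow, masking real differences despite a strong ankle signal. That warning comes from limited mouse evidence, so test it in your hamsters. Before segmentation, score coded cross-sections for split cortex with absent or protruding marrow. Compare ruptured against intact tibiae by region within each sex and day length. Leakage should depress proximal and total values while sparing distal ones. Base your proximal and total seasonal comparisons only on intact tibiae.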